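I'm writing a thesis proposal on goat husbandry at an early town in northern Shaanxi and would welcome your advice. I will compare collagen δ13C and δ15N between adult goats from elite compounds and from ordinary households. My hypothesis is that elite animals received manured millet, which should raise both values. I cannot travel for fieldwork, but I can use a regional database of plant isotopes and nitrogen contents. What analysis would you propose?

Your hypothesis needs to beat a simpler one, which is that elite goats ate more wild weeds. Across semi-arid northern China, leaves of annual C4 herbs average some 2‰ higher in δ15N than those of biennial and perennial C3 herbs. Results vary between labs and can reverse, so check the offset in your database's nearest records.

Select unmanured sites where both plant types were collected together. Compute D, the within-site C4 minus C3 difference, weighting species by their probable share of goat dietary nitrogen.

Derive each group's C4 fraction, f, from δ13C. Where nitrogen contents differ, use f × N4 / (f × N4 + (1 − f) × N3) instead, with N4 and N3 the C4 and C3 contents. Your residual is the elite-minus-ordinary δ15N difference less D × (f_elite − f_ordinary). Give it an interval covering uncertainty in D, diets and group means.

If the records are too sparse, repeat this with positive, zero and negative offsets. Advance manuring as a candidate, beside baseline, dunged-pasture and physiological explanations, if the residual stays clearly positive throughout. Otherwise, report that the isotopes do not establish it.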